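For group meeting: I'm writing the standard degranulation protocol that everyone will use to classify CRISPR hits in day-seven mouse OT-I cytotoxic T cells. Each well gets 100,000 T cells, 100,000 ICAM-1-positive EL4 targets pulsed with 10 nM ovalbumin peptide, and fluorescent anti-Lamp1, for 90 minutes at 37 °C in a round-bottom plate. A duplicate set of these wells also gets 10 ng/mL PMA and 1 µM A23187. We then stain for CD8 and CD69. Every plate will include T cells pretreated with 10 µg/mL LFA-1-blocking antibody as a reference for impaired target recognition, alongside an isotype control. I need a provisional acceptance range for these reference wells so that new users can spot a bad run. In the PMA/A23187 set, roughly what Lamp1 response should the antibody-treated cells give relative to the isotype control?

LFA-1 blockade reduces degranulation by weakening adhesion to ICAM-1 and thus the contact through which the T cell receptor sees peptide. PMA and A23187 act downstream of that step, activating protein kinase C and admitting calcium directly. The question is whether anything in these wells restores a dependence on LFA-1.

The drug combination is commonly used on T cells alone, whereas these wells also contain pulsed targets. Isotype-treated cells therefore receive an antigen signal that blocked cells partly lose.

They also keep a firm adhesive contact, which neither drug supplies to blocked cells. The ratio thus depends on how much of the response the drugs produce alone. If that is nearly all of it, the two arms will match, whereas a large contribution from contact would leave a gap. The signalling pathway does not say which applies.

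The answer is empirical and could not be predicted from the drugs' actions. In cultured mouse cytotoxic T cells, PMA and ionophore alone induce strong CD69 but only modest degranulation. Targets add much more, and blocking LFA-1 can remove essentially all of that addition even with the drugs present.

The antibody-treated cells should therefore stay substantially below the isotype control, near the level given by drugs without targets. Results differ between laboratories, so the size of this gap needs checking locally. Three pilot runs should include wells of 100,000 T cells with the same drugs and no EL4 cells, and the observed spread of blocked-to-isotype ratios should set the numerical limits. Provisionally, the protocol should accept blocked wells near the drugs-only value with isotype wells clearly higher. A persistent Lamp1 deficit with strong CD69 should not be flagged as a bad run.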